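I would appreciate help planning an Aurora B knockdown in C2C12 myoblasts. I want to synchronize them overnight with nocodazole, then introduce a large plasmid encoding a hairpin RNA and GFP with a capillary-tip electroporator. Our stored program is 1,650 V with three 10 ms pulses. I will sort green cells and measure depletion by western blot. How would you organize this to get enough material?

Test a lower voltage before committing your cultures, because a program that suits untreated myoblasts may not suit pretreated ones. For at least one mouse fibroblast line, overnight nocodazole followed by a large plasmid at 300 V in a 4 mm cuvette is lethal to most cells. Dropping to 250 V, with a 15-hour pretreatment, keeps most alive. Reports from different labs are mixed, and you have another cell type and instrument, so this is a reason to run the following comparison.

1. Take about 83% of your stored voltage, which is 1,370 V, as your provisional setting. Do not copy 250 V itself, since cuvette voltages do not transfer directly to a capillary.
2. Pretreat a single culture with the dose and timing you intend for the real experiment. This keeps drug exposure identical across samples.
3. Save the medium with its floating cells, detach the rest and combine them. Discarding the medium would lose many of the mitotic cells you want.
4. Wash the cells, count the live ones and prepare three equal aliquots in your normal buffer. Add the same amount of one clean plasmid preparation to each.
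5. Leave one aliquot unpulsed, pulse another at 1,370 V and pulse the third at 1,650 V. Keep the tip size, pulse length and pulse number unchanged, then plate all three alike.
6. On the next day, count total live cells with a viability dye and counting beads. Divide each pulsed total by the unpulsed total to estimate survival beyond the losses from drug and handling.
7. Calculate the absolute number of live GFP-positive cells in each pulsed sample. This is the deciding figure, because a sample can be mostly green and still contain too few cells for a blot.

If 1,370 V provides more live green cells, use it for both the knockdown and the control hairpin. If it does not, run both at 1,650 V.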